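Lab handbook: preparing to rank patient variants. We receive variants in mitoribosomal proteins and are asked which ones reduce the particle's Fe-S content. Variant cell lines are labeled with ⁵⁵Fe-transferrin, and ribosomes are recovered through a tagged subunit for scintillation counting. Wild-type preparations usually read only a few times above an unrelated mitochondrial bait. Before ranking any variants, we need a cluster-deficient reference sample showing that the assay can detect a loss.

1. Make the reference by depleting the ligating subunits of every cluster, because this can abolish binding while preserving iron regulation. Avoid ISCU2 depletion, whose mitochondrial iron buildup can raise counts and make a working assay look useless.
2. Require matching lysate ⁵⁵Fe per milligram, since extra iron can conceal losses.
3. Rank variants only once the reference's counts per input protein approach background. Blot for bait and partners, because assembly defects also reduce recovery.
4. Check lysate and control-resin iron locally under each knockdown, as other groups' results are mixed.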